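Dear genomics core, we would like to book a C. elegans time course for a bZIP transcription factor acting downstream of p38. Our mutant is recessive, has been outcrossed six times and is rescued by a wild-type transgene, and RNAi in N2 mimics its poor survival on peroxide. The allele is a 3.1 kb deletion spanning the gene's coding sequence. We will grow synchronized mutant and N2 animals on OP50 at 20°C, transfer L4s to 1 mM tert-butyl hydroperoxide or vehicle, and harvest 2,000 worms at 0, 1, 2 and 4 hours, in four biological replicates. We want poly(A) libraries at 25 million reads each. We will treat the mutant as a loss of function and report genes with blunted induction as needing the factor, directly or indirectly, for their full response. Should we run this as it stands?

The first thing I would question is whether your deletion reports on this factor alone. Treating a deletion as a clean null assumes that it removes only one gene, and in the compact worm genome 3.1 kb could include an intronic RNA gene or a neighbor's regulatory sequence. But you have rescue by the wild-type transgene and the same phenotype from RNAi in N2, which independently tie the peroxide sensitivity to this gene. Six outcrosses reduce background variation further. Those tests concern survival rather than every transcript, but nothing here points to a second lesion. A truncated bZIP could interfere with its dimerization partners, yet your allele removes the coding sequence and is recessive, so loss of function is the right description.

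Next I wonder whether a dose tolerated by N2 might simply kill the sensitive mutant, making induction look blunted. Peroxide killing assays typically use several millimolar or more over many hours, so 1 mM for at most four hours is comparatively mild. Your one and two hour samples also help distinguish an early failure to induce from a late decline, and your claim already allows indirect effects.

Development could matter too, because many transcripts oscillate during L4 and four hours is enough to shift them. However, you have synchronized animals and vehicle samples for each genotype at each time, so the comparison of peroxide responses between genotypes accounts for ordinary progression and handling. You describe no developmental delay that would undermine it.

As for the measurement, whole worms dilute tissue-specific responses, but that mainly costs you some hits rather than invalidating those you find. Poly(A) selection suits the detoxification and stress mRNAs you are after, and 2,000 animals, four replicates and 25 million reads are ample for this genome.

I am confident that the design supports the conclusion as you have worded it. Please go ahead and run it as it stands.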